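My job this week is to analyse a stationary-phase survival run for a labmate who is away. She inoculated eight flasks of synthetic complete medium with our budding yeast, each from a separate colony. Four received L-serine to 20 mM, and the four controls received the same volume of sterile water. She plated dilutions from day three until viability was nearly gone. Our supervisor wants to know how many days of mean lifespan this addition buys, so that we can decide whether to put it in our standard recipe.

Serine at 20 mM makes me check what the controls contained. At roughly 10–30 mM, D-serine can extend yeast lifespan even though it cannot replace L-serine as a nutrient. When it serves as the only baseline, part of the total benefit disappears in the subtraction. These controls received water, so they are an untreated baseline already. Supplemented minus control is exactly the quantity requested, and I can proceed normally.

1. I will convert the colony counts to viable cells per millilitre, dividing each count by the plated volume and multiplying by the dilution factor. I will use plates with countable, well-separated colonies.

2. I will divide each flask's values by its own day-three value, after confirming that growth had ended by then. That makes day three age zero and keeps differences in final cell density from looking like differences in survival.

3. I will plot all eight curves and compare anything odd with her notebook. A late rise could mean regrowth or contamination, and I should not count it as longer life.

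4. I will estimate each flask's mean lifespan from the area under its curve. For each interval, I multiply the elapsed days by the average of the two surviving fractions, and then I add up the intervals. Since she counted until few cells remained, little of the tail is missing.

5. I will subtract the average for the water flasks from the average for the serine flasks and calculate a 95% Welch confidence interval. The sample size is four per group, because plates from the same flask are not independent cultures.

6. I will report the difference in days as the total effect of adding 20 mM L-serine to this medium for this strain.

The recipe decision depends on the size of that gain, whatever mechanism produces it, so the flasks she ran are the right ones for the question.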